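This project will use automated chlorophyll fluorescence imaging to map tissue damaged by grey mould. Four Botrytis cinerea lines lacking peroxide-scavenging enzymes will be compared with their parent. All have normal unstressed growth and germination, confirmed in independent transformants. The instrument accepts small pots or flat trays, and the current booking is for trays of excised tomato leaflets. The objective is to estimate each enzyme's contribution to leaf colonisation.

We will extend the booking to image all lines concurrently on intact bean, Nicotiana benthamiana and Arabidopsis plants as well as the leaflets. Excised tomato can suppress the differences of interest, and a better camera cannot recover a defect that the tissue does not expose.

Three runs will each include five plants per host, with at least three sites per plant and line receiving ungerminated spores. The outcome will be damaged area at 48–60 hours minus droplet area, scaled to the parental mean within host and run. Lesion frequency will accompany it.

A mixed model will include strain, host and their interaction, with run and plant as random effects. Where the interaction is supported, estimates will remain host-specific.

Attenuated lines will proceed to wild-type and RBOHD activation-impaired Arabidopsis. We will divide the mutant-to-parent ratio on impaired plants by that on wild type, which discounts any parental gain. A confidence interval above one will support preferential rescue.

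Because support for these hosts is limited, a pilot will check them and compare excised with attached tomato.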